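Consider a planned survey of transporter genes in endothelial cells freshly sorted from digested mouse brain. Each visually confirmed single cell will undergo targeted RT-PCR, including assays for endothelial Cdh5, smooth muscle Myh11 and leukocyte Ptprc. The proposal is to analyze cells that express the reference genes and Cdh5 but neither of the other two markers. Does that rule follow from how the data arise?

Sorting delivers target cells plus some contaminants. Given N sorted cells, of which a fraction f show only their own lineage marker, strict exclusion leaves f × N. The rule therefore fails when a foreign marker runs through the target population itself. That happens in fresh mouse aortic endothelium, where single-cell RT-PCR detects low Myh11 throughout and f approaches zero.

These cells come from mouse brain, where f is about four fifths, whatever explains the aortic signal. Roughly 0.8 × N cells remain. Apply the rule as proposed and survey the transporters.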